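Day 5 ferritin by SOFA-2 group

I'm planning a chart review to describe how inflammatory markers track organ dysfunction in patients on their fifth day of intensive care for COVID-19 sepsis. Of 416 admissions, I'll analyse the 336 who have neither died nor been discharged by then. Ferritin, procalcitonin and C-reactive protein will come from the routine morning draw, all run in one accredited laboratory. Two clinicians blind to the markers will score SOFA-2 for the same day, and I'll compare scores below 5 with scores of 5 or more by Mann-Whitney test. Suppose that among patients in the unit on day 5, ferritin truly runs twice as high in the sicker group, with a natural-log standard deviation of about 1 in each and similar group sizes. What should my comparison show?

We start with 416 admissions and cross off the 80 who died or left before day 5. Could that distort the comparison? Early deaths may well have had high ferritin and high scores, and early discharges low values of both, so our 336 needn't resemble the admission cohort. That would matter if we were asking whether admission ferritin predicts outcome. But we're describing patients in the unit on day 5, and we have all of them. The twofold difference is also defined in that very population, so the earlier departures can't shrink it.

Now we can put numbers on the board. A doubling is 0.69 on the natural-log scale, and with a standard deviation of 1, the groups sit 0.69 standard deviations apart. With about 168 patients each, the standard error of the difference is the square root of 2/168, or about 0.11. Our signal is therefore roughly six standard errors. Mann-Whitney works on ranks, so it gives the same result on raw or logged ferritin, and the long right tail costs us very little power.

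We should also sketch the two distributions, because they overlap considerably. At this separation, a randomly chosen sicker patient has higher ferritin than a randomly chosen less sick patient about 69% of the time.

So we should see clearly higher ferritin in the group scoring 5 or more, with a median about twice as high and a rough 95% interval for the ratio of 1.6 to 2.5. We'd expect a Mann-Whitney z near 6 and p well below 0.001, with power above 99%. We can report that ferritin tracks same-day organ dysfunction among patients still in intensive care on day 5, while separating individuals only modestly.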